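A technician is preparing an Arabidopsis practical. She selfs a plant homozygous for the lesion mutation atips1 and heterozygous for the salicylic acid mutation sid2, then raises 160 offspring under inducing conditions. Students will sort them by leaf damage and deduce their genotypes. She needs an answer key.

1. How many plants should have lesions?

About 40 should. Treating sid2 as recessive predicts 120, but in atips1 one defective copy is enough to prevent lesions.

2. Can students identify double mutants by their undamaged leaves?

They cannot. Roughly 80 of the 120 clean plants will be heterozygous, so genotyping is necessary.

3. What should she check beforehand?

She should induce known sid2 heterozygotes in the atips1 background beside atips1 controls of equal age. Dominance depends on trait and background, and the evidence here covers only one allele combination.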